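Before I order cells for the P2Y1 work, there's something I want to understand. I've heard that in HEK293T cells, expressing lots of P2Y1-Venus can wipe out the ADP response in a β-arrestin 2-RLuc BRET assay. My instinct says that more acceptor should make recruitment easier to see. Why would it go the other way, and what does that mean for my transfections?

I was forgetting the starting point. Plentiful receptor has already recruited arrestin, so ADP adds nothing detectable. That baseline survives apyrase, so the receptor is probably active spontaneously, though locally released nucleotides might contribute. Cutting expression works in both cases.

I'll therefore step the receptor plasmid down 10-fold and 100-fold with arrestin fixed, reading vehicle, ADP and MRS2179 at each level alongside arrestin-only cells. Agonist experiments will get whichever level gives the clearest reproducible rise. Inverse agonists will get the high level, where they have a baseline to lower.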